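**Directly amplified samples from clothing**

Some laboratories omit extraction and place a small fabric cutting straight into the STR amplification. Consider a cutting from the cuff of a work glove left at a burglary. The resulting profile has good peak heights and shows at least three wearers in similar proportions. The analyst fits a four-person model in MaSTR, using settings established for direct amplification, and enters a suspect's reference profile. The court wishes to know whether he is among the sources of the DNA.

However the sample was prepared, a real donor is the same component of the mixture at every locus. The calculation must respect this. Place the suspect in the first position and multiply his likelihood ratios across loci. Do likewise for the other positions, add the products, and divide by the number of unrelated unknown contributors, here four. MaSTR calls this the Overall LR. It is the value to report, although it has been labelled "sub-sub-source".

The Simple LR has the more inviting label, "sub-source", but loses track of position between loci. With similarly sized components it can be several orders of magnitude higher. If only three people contributed to the cuff, the spare component is likely to push an uninvolved person's Simple LR above 1, while the Overall LR generally remains below or close to 1.

Check the definitions in the installed version, fit each plausible count, and report any disagreement. Because the effect has been examined under few conditions, gauge it locally by deliberately overcounting directly amplified mixtures of known donors and testing non-donors.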